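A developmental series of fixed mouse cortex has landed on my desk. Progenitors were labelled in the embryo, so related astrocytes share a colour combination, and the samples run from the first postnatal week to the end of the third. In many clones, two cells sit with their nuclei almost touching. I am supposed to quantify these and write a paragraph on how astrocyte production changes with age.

Two adjacent sisters look like a division that has just finished, but that reading only works if sisters always part promptly. Here they become less mobile as the tissue matures, and many seem never to get away from each other. Slower separation offsets slower production. I should therefore expect about a fifth of labelled cells to be paired throughout the series, even at the end, when almost none divide.

That means I need two measurements per animal. For arrangement, I will count cells lying within one nuclear diameter of a sister in three dimensions, divide by all labelled astrocytes scored, and multiply by 100. For production, I will take the percentage of labelled astrocytes positive for Ki67 or EdU. Only the second can support my paragraph, since the first would greatly exaggerate late division.

The idea that sisters stall comes from snapshots rather than live tracking, so I will word it cautiously. I can at least check whether the pairs in my oldest samples lack Ki67, remembering that a negative cell does not reveal when it was born.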